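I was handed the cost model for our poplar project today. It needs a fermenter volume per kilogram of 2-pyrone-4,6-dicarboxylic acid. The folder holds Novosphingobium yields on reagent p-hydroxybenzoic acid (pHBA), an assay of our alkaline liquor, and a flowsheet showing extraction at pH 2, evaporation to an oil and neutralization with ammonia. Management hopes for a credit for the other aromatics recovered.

I can't borrow those yields or grant that credit. Other acids in the oil can push base demand to roughly four ammonium ions per pHBA, and the inhibition outweighs any extra substrate. Staying under about 100 mM ammonium, including pH control, would then allow only around 20 mM pHBA, which means much larger tanks.

I'll propose ethyl acetate extraction at pH 5.5, followed by back-extraction into plain water, concentration and neutralization. Support for this is limited, so I need our measured ammonium-to-pHBA ratio, ideally near 1, and confirmed conversion before costing at 45 mM.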